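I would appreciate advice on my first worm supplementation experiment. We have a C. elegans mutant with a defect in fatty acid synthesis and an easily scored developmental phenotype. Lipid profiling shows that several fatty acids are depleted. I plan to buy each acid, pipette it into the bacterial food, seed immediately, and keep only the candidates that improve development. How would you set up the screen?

A quick screen of the free acids could discard the very lipid your mutant needs. In freshly dosed lawns, an acid may show no effect although its methyl ester rescues at an equal concentration. Build the screen around the esters.

1. Obtain each candidate as a high-purity methyl ester. Do not count on sodium salts, which give the same dissolved species as the acids.
2. Prepare stocks, with 100 mM in ethanol as a reasonable choice, and keep them frozen under inert gas.
3. Begin at 50 µM and titrate. Stock volume equals target concentration times agar volume divided by stock concentration, so 20 mL of agar takes 10 µL.
4. Combine stock and bacteria just before plating, and include solvent-matched lawns.
5. Keep candidates that help even partly. Drop one only after showing that it or its products reached washed worms.

The preference for esters rests on limited evidence, so include the free acid of your leading candidate to see whether it applies. Also remember that a hit may work through a metabolite of the lipid you fed.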